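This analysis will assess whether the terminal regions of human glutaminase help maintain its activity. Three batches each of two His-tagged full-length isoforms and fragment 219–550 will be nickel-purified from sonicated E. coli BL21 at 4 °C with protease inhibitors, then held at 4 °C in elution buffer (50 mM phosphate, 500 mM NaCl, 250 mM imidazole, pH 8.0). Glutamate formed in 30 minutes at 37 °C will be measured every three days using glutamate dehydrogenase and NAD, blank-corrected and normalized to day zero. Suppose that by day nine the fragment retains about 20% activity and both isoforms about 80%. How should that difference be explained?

The difference will be read as evidence that the terminal regions help keep glutaminase active during cold storage. Normalizing each preparation to day zero removes differences in yield and starting activity, so the comparison reflects how quickly activity is lost. The high salt and imidazole could be hard on the enzyme, but all three proteins share that buffer, and faster decay in it is itself a consequence of truncation. A fourfold gap across three batches is also well beyond ordinary assay scatter. The termini may support folding, solubility or the active tetramer, although these measurements will not distinguish among those mechanisms or say which end contributes, since the fragment lacks both.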